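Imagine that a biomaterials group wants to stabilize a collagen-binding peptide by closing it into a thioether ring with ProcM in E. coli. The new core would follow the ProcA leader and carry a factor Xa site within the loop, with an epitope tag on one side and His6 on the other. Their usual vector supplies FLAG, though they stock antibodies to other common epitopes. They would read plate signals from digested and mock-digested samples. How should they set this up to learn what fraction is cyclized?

Build the peptide with HA in place of FLAG. The reason follows from the signal. Digestion separates the tags on linear chains but leaves bridged ones joined, so 100 times digested signal divided by mock-digested signal estimates the percentage cyclized. That percentage describes the whole substrate, tags included. In a reporter that NisBC cyclizes, ProcM gives no resistance with FLAG and detectable resistance with HA. This core is untested, but a zero with FLAG could wrongly condemn it. Since either epitope would serve, start with HA/His6, expressed with and without ProcM.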